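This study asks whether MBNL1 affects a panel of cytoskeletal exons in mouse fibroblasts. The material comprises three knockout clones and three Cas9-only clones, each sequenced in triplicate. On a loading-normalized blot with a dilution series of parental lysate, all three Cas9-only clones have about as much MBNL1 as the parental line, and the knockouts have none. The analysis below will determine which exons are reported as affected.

We will compare knockouts directly with the Cas9-only clones, calculating included/(included + skipped) for each exon and treating clones as the replicates. This contrast understates regulation when selection leaves controls with much less protein than their parent. Ours match the parent on a calibrated blot, so the contrast already spans the normal dose and needs no adjustment. We will control the false discovery rate and confirm several established targets by RT-PCR. Provided those respond, well-covered exons with narrow intervals around zero change will be reported as little affected by stable MBNL1 loss under these conditions.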